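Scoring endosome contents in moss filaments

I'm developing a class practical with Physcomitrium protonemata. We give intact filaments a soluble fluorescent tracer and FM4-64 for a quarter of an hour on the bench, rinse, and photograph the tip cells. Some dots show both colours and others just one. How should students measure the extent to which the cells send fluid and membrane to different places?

The usual approach counts single-coloured dots after a warm pulse, but unequal passage through the wall can produce those without sorting. Have students incubate prechilled filaments in both dyes on ice, so that both arrive before uptake starts. Try 45 minutes, wash cold, then warm for 40. Score the share of fluid-labelled dots carrying FM4-64 against warm-loaded filaments chased equally long. Any mismatch that cold loading removes probably came from staining or detection. This rests on limited evidence from Chara, so check that your moss recovers from chilling, and lengthen loading until overlap stops rising.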